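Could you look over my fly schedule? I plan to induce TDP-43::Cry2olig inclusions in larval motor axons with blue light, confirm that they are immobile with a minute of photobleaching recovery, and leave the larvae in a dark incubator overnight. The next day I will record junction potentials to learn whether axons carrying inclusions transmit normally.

Shift illumination so that recording starts at lights-off. In C. elegans neurites, these inclusions look immobile through six dark hours yet vanish after roughly twelve, a loss that one minute of photobleaching recovery cannot detect. Results differ between labs, and the lifetime in flies is unsettled. Count inclusions along a fixed axon length at 0, 6, 12 and 24 hours and at your finishing time, using separate cohorts, constant imaging settings and unilluminated siblings. Finish recording within six hours, or sooner if your counts fall earlier.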